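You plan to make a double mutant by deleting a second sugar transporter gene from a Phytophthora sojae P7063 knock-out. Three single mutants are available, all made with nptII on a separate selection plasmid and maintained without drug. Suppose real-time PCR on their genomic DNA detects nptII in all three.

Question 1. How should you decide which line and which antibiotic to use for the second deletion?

Answer. Test growth on 50 μg/ml G418 and assay nptII RNA. Give a line showing neither fresh nptII, and select on G418. Even weak growers yield numerous false positives.

Question 2. Doesn't the genomic signal forbid that?

Answer. No. Detectable DNA need not confer resistance. Reuse works in a PCR-positive P7063 Avr1b-1 knock-out, although its reliability at other loci isn't established.

Question 3. What checks it for your transporter mutant?

Answer. Treat some of the same protoplasts without plasmid and plate them on G418. If colonies require plasmid, proceed to genotyping.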